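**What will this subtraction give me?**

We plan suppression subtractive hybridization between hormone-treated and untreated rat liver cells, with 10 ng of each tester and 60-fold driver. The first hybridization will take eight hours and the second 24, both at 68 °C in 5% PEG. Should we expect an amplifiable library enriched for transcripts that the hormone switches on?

**Best answer**

Whenever one stage consumes what the next needs, ask how far it is being taken, because too much can reduce the final yield. With unchanged PEG, this method can lose its library that way. A first step beyond about 18 hours leaves single strands so scarce that hardly any two-adapter hybrids form afterwards, unless more PEG is added.

That requires a long first incubation, and yours is eight hours. Enough strands remain to pair in the same buffer, so expect product with moderate enrichment and some shared transcripts. Combine the samples without denaturing, finish your 24 hours, fill in the ends and run the nested PCR as planned.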